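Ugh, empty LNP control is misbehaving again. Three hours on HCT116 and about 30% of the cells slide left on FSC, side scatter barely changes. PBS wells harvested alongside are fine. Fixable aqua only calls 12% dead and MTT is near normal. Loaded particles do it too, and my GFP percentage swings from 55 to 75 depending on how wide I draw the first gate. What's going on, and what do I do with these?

Most likely the lipid is injuring the cells, since empty particles do it too. These low-FSC cells take up particles but barely express, so including them lowers your GFP percentage. MTT can miss them, and aqua may too. Check by staining unfixed cells with propidium iodide (PI, 5 µg/mL) and annexin V in calcium binding buffer for 15 to 30 minutes in the dark, then dilute and run unwashed.

- Membrane stress may be worsened by harvesting. Try half and quarter doses in full serum, harvest gently with Accutase, and run promptly.
- For apoptosis, add a caspase-3/7 probe at 3 hours, then 24 hours after washout. Caspase positivity means you need a lower dose or shorter exposure.
- Particle aggregates can mimic small cells, so run a cell-free tube and add a DNA stain.

Count only main-population, PI/annexin-negative cells as live. For existing files, exclude debris and doublets, record the low-FSC fraction before removing aqua positives, and report GFP for each population. Dropping them silently hides toxicity.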